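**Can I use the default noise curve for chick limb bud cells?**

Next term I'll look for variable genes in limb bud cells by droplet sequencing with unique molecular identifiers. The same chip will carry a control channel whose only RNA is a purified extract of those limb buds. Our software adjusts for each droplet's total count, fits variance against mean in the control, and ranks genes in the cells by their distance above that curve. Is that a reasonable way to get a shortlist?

**Best answer:** Yes, the default suits your design.

Fitting a noise curve goes wrong when the molecules behind the curve are noisier than the genes being judged. That happens with synthetic ERCC spike-ins in some droplet controls made from an RNA solution. There, the sample's own genes have variance close to their mean once droplet totals are allowed for, while the spike-ins scatter more, so a spike-in curve overstates technical noise. The picture differs from lab to lab, and people who fit to spike-ins should compare them with the genes in their own control.

Your control contains only limb bud RNA. Every point behind your curve will be a chick transcript, measured on the same chip as your cells, so there is no synthetic RNA to pull it upward. Your software also handles unequal droplet totals, which would otherwise inflate the variances.

Fit the curve to the extract channel, rank the genes in your cells against it, and take your shortlist from the top.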